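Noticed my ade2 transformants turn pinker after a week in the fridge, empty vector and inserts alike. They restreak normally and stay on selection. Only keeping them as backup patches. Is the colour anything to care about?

No, that's normal. Cells with ade2 build up a red pigment from an intermediate in adenine synthesis as the adenine in the plate runs low, and the colour keeps deepening in the fridge. With the empty vector doing the same and everything restreaking normally, there's no reason to suspect your inserts.

Keep the plates sealed and repatch every month or so, and freeze anything you'd hate to lose in 15% glycerol at minus 80. When you restreak, take typical pink cells rather than the odd white colony, since those are often petites or have picked up another adenine pathway mutation. If you'd prefer paler patches, raise the adenine to about 100 mg/l, provided you aren't selecting for ADE2.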